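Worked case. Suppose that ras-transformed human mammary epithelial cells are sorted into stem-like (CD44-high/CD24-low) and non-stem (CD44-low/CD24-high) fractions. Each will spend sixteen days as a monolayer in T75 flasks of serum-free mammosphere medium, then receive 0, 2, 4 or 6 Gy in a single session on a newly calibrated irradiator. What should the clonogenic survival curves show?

Unequal dosing is an obvious concern, but one session on a calibrated instrument answers it. Consider instead the waiting period, during which cell identity is entrusted to a medium whose reputation comes from selection under other conditions. A population can become purer simply because some members die, and such purity is no evidence that the remainder will breed true.

Here the reputation comes from suspension culture, whereas the cells will be attached. In monolayers, mammosphere medium can allow stem-like cells to yield epithelial CD44-low/CD24-high progeny within 14 days, and can fail to keep sorted non-stem cells alive. The experiment may therefore deliver just one curve, with the radiation response of a mixture wrongly assigned to stem-like cells.

The alternative is known only from experience, and its mechanism is unexplained. Both fractions can retain their phenotypes for roughly a month when attached in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Expand them in this medium, but verify it locally, because laboratories disagree. Measure CD44 and CD24 weekly and on irradiation day. If the stem-like flasks show epithelial islands or rising CD24, review the medium before sorting again.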